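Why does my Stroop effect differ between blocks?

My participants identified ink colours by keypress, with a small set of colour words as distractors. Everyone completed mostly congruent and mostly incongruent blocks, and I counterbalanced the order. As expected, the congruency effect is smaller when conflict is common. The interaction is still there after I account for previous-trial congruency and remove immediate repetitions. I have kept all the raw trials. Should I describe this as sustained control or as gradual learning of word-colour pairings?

You may need neither explanation. A word retrieves the response given on its own most recent appearance, and people are quicker when that response is required again. That appearance is often several trials back, beyond the reach of your adjustments.

With k colours and congruent proportion p, the chance of a match is p on congruent trials and (1 − p)/(k − 1) on incongruent trials. For four colours, the gap is 2/3 at p = 0.75 and zero at p = 0.25. Matching alone would then give an interaction two thirds the size of its benefit.

1. In the unfiltered data, locate each word's latest earlier occurrence within participant and block, regardless of ink or lag.
2. Set `match` to +0.5 when the response made then is required now, and −0.5 otherwise. This is the crucial variable.
3. Code congruency as ±0.5 for that occurrence (`last_cong`), the previous trial (`prev_cong`) and the current trial (`cong`).
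4. Remove each word's first appearance per block, and trials with an error at any of those three points.
5. Test whether block position moderates the interaction. If so, analyse first blocks separately.
6. Fit a multilevel response time model with `cong * block_type`. On the same trials, separately add `cong * prev_cong`, `match` and `cong * last_cong`, which represents retrieved control states. Track the congruency-by-block estimate and its confidence interval.
7. Fit both retrieval accounts together, then drop each and compare fit. Either may absorb the effect, and they cannot be fully separated, because two congruent occurrences of a word always share a response.

The evidence is limited and differs across labs, so check that your interaction shrinks by roughly the matching benefit times the between-block difference in gaps.

If it vanishes, retrieval of the latest episode suffices, although control may still operate in designs with unbiased diagnostic items. If some remains, your design cannot tell control from contingency learning.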